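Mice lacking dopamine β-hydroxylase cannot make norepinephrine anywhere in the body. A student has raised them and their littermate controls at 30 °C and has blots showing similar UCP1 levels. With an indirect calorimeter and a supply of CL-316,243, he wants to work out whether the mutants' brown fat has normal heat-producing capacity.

Most people would begin by quieting the mice with pentobarbital. However, roughly speaking, response = min(fat capacity, spare oxygen delivery). Without sympathetic compensation, anesthesia probably makes delivery the smaller term, so normal fat looks weak.

Preserving delivery therefore means recording awake. That introduces handling noise, so acclimate for 90 minutes at 33 °C, inject saline, and let expenditure settle before giving CL (1 mg/kg subcutaneously). Subtract baseline from the 40–180 minute mean.

Because the delivery explanation is unproven, test any deficit with circulation removed, by respirometry of collagenase-digested brown fat.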